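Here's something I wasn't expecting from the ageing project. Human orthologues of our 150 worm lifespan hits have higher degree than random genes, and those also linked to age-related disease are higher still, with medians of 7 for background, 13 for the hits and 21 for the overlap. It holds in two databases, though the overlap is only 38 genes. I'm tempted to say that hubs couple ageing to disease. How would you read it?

I'd read it as a plausible association, with study bias as the leading explanation. Genes linked to both ageing and disease attract more experiments and so more recorded partners. Two databases offer limited reassurance because they largely curate the same papers.

I'd check these in order:

1. Control for research attention, the quickest telling test. Draw 10,000 control sets matched on publication count, then repeat in a systematic network such as HuRI or BioPlex.
2. Fix the background. Conserved genes tend to have more partners, so use human orthologues of the worm genes actually screened. Check whether ribosomal or mitochondrial complexes drive the result by counting each complex once.
3. Match on function. Your genes may be multifunctional or sit in well-connected processes, which raises degree even in systematic networks. Since each gene carries several annotations, start from random sets without hits or disease genes and swap members, keeping swaps that bring broad GO process counts closer to each list's. A gap that closes may just reflect function.
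4. Ask whether the overlap is special. Compare the 38 with the other 112 hits by Mann-Whitney, and with age-related disease genes that weren't hits. If those also have a median near 21, disease status alone could explain it.

Having 38 genes is workable, but give bootstrap intervals for the medians. If the pattern survives, test whether the hits overlap disease genes more than degree-matched controls do, ideally using GWAS-derived lists, which depend less on prior interest.

Even then, "couple" implies a mechanism that would need perturbation experiments. For now I'd write, "Orthologues of worm lifespan genes have more reported interactions than background, particularly those also linked to age-related disease."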